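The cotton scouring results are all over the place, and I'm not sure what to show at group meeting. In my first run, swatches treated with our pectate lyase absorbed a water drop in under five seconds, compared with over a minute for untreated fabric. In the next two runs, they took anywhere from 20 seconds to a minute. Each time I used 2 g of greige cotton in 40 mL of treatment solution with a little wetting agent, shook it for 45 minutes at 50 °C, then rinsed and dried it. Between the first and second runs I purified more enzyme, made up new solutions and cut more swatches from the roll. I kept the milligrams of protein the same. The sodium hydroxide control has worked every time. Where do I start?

Start by measuring the activity of the new enzyme prep. My best bet is that it has less active enzyme per milligram. Follow absorbance at 235 nm with 0.2% polygalacturonic acid in 50 mM Tris, pH 8.5, and 0.5 mM calcium chloride, alongside the first prep if any remains. If the new one is weaker, dose by units from now on.

The new solutions come a close second. Pectate lyase needs calcium and alkaline conditions, so omitted calcium, stray EDTA or phosphate, or a low pH could each explain this. Check the pH at 50 °C with the cotton in, since Tris drops about 0.7 units from room temperature. If the enzyme works in fresh assay buffer but poorly in your treatment buffer, remake that with 0.5 to 1 mM calcium, and check the wetting agent is the same nonionic one.

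The fabric is third. Wax and size vary along a roll, and sodium hydroxide is harsh enough to hide that. Shuffle swatches between treatments, and if a drop of iodine turns them blue-black, desize with amylase first.

Then do one run in triplicate, comparing your current conditions with fresh buffer, three times the enzyme, and buffer plus wetting agent alone. Include any leftover original enzyme or fabric. The enzyme-free control matters because residual wetting agent can make unscoured cotton absorb quickly, which could have flattered run one. Rinse everything identically at 80 to 90 °C to help remove loosened wax, dry fully, and time five drops per swatch. If wetting stays borderline, extend treatment to 90 minutes and measure wicking height, which is usually steadier. Lighter ruthenium red staining will confirm pectin removal.

At group meeting, show all three runs separately, with individual points and controls, and mark what changed after the first. You have one promising result, two weaker ones and a clear test to find out why.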